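A flat trace for the acetyl mark on new histones might suggest that yeast has failed to repackage a repaired stretch of DNA. Yet these packaging proteins can be arriving normally. Enzymes probably remove the mark before it accumulates, so cultures are best examined with and without an inhibitor of those enzymes.

Surface staining for the fat transporter CD36 can also deceive. Among chilled macrophages from the mouse abdomen, the dimmer subset takes up more fat, possibly because its transporter is withdrawn inside until warming. The mechanisms differ, but each measurement sees only what has not been removed from view.

Worked case

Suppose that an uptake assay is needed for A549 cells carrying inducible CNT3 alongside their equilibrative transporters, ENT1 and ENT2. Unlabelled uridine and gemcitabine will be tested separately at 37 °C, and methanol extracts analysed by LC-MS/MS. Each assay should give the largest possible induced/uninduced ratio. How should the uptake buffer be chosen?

An extract likewise contains only what has not departed, so any additive that hinders departure can exaggerate apparent entry. The nucleoside corresponds to the mark or surface transporter, and equilibrative efflux to erasure or withdrawal. Blocking both native routes to reduce background might therefore retain uridine in controls and understate induction. Unlike in yeast, the buildup would be unwelcome.

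In HEK293 cells, complete blockade with dipyridamole doubles the induced uridine signal but raises controls almost fourfold, while the ENT1 inhibitor nitrobenzylthioinosine (NBMPR) keeps them low. Gemcitabine has no such penalty. Trapping is unconfirmed, and A549 cells need their own check. For each substrate, compare no inhibitor, 50 nM NBMPR and 5 µM dipyridamole in induced and uninduced cells, with substrate-free blanks for each condition. Begin with 10 µM uridine for 10 minutes and 1 µM gemcitabine for 5 minutes. Adopt the buffer with the highest measured ratio for each substrate, even if the two choices differ.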